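Glance at a white test strip on day three, and you may mislabel a cattle bacterium. Two types of Campylobacter fetus are told apart by whether they make hydrogen sulfide, which blackens the strip. Slow producers can need five days, so the standard reading files them with the non-producers.

Now take mutant mice whose wombs prepare sluggishly for pregnancy. Give the implantation signal on the usual day and it fails, suggesting that they are beyond rescue. Give it a day later and embryos attach. In both cases, an appointment made for the prompt has excluded the tardy.

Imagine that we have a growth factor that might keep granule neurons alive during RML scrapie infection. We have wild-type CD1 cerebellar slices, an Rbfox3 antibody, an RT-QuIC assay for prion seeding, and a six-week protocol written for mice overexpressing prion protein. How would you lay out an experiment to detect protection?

Notice that the protocol was written for speedier tissue. Wherever that happens, whatever is still developing gets recorded as missing. Our untreated slices would be the white strip, apparently free of damage, and the growth factor would be dismissed like the early injection.

The microbiologist can skip the wait by using PCR. We cannot do so with RT-QuIC, because prion load plateaus around day 77, some nine weeks before neuronal and synaptic loss becomes detectable. That is about the course in a living mouse. So plan for 168 days, which good slices survive. Sample every 28 days, save most replicates for days 140 and 168, and don't stop because the groups overlap on day 112. Before crediting any protection, establish that untreated infected slices have fallen below mocks of equal age.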